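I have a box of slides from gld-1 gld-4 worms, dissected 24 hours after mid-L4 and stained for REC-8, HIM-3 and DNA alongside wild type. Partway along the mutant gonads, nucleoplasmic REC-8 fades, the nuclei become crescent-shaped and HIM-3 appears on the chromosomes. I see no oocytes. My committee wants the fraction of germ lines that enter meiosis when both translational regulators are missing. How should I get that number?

Most people would count directly from the HIM-3, REC-8 and DAPI images, and that is right here. This approach misleads when losing RNA regulators removes the HIM-3 signal although cells still enter meiosis, as in gld-1 gls-1. Your mutant shows HIM-3 just where REC-8 fades and crescents form, so you need no further stain. Count each germ line with that transition as positive, divide by the total scored, and name your markers. Oocytes are not required, because you are measuring entry only.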